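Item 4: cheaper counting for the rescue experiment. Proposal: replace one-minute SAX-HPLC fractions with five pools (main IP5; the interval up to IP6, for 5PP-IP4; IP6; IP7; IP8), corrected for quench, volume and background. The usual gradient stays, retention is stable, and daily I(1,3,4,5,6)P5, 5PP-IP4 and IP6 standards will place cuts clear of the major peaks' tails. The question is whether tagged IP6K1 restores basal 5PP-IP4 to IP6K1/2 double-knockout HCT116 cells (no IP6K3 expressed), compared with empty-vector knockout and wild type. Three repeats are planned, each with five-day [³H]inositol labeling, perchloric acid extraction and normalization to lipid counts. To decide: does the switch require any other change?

Suppose the interval pool is high in wild type, lower in the knockout and high again with IP6K1. Restored 5PP-IP4 would give that pattern, but so would a change in anything else eluting there. Stable retention and daily standards deal with drifting cuts and spillover from the main IP5 and IP6 peaks, while the corrections and lipid normalization cover counting efficiency and labeled cell mass. None of these establishes that the interval contains only one compound.

Other IP5 isomers can elute after I(1,3,4,5,6)P5 and before IP6 on SAX, and five days of labeling will put tritium into them too. They are minor beside the main peaks, but so is basal 5PP-IP4, and they could rival or exceed it. The three standards do not locate them. Subtracting the empty-vector knockout would remove their contribution only if it were equal in all three lines, which is uncertain when deleting or overexpressing IP6 kinases may alter the turnover of IP6, a source of those isomers.

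Now suppose the pool barely differs among the lines. The wild-type comparison would warn that the assay had failed to discriminate, but could not tell you whether 5PP-IP4 was undetectable or had disappeared and returned beneath a larger, steady neighbor. The absence of IP6K3 makes the knockout a good biological zero for 5PP-IP4 without making its pool empty. One-minute fractions preserve the position and shape needed to distinguish a small peak from its neighbors. Pooling discards that information, and recovering it could cost another five-day labeling.

The switch therefore needs one change. Keep one-minute fractions from the end of the main IP5 peak to the start of IP6, and quantify the peak that matches the 5PP-IP4 standard against the same positions in the knockout. Pool the other four regions as proposed, which retains much of the saving while keeping resolution where the rescue will be judged.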